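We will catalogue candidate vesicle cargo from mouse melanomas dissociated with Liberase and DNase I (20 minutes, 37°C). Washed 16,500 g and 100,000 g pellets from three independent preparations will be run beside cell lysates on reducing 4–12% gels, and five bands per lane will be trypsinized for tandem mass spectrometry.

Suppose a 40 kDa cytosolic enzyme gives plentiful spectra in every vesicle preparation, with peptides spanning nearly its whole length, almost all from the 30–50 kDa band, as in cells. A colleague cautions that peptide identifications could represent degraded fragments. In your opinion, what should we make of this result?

Your colleague's concern would carry weight for a digest of the whole pellet, because trypsin erases information about a protein's original size. Here, though, you separate by size first. A 40 kDa enzyme has roughly 360 residues. Cutting it in the middle gives two pieces of about 20 kDa, and more extensive degradation gives smaller ones, all of which should run below your 30–50 kDa band. Reduction and SDS would separate pieces that had been held together in a nicked protein.

Liberase does have 20 minutes at 37°C to act, which is ample for cutting an exposed, susceptible protein, although it cannot reach one behind an intact membrane. If fragments dominated, however, the lower bands should yield more spectra than the expected band, and you see almost all of them in the expected band, just as in cells. Spectral counts saturate for abundant proteins, but that would understate the dominant band's share. Tiny fragments could run off the gel, but they could not account for the signal you recovered at 30–50 kDa.

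The broad slice does leave room for trimming. The enzyme could lose up to about 10 kDa, or 90 residues, and remain in it. Yet a uniform loss that large would remove a quarter of the sequence, which conflicts with nearly complete coverage. You would need overlapping, differently truncated forms in all three preparations to mimic this result, which is much less likely than intact protein. Loss of a few terminal residues remains possible and would not affect the catalogue.

I would conclude that the enzyme is reproducibly present in your vesicle preparations as predominantly full-length or nearly full-length protein, and list it as candidate cargo. Degraded fragments are a poor explanation. Protease protection with and without detergent would be the next step only if you want to claim that it lies inside vesicles.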